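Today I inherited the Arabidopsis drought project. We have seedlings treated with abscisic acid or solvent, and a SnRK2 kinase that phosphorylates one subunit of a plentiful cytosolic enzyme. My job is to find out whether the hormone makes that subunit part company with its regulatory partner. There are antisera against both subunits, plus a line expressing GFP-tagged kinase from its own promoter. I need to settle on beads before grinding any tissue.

Which molecules would actually change? Presumably those the kinase is holding, and with so much enzyme around, they could be a sliver of the total. An enzyme antiserum would show me the bound fraction multiplied by the proportion that loses its partner. Supposing those were a fiftieth and a half, I would be hunting a 1% difference.

So I'll use anti-GFP beads to collect the kinase, then quantify partner per substrate subunit in each eluate. I also need substrate per kinase. If that stays level while partner per substrate sinks, composition has shifted. If the two subunits fade in step, there is merely less enzyme attached.

First comes a buffer trial, since I can't study an interaction that washes away. I'll budget milligrams of protein, include GFP-only seedlings for background and check the inputs. Spare extract can go to a subunit pulldown, which would catch altered enzyme building up after release.

I'm borrowing this from sparse mammalian evidence, so I want independent seedling batches and a kinase inhibition control. Even then, the kinase might simply favor subunits that are already alone.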